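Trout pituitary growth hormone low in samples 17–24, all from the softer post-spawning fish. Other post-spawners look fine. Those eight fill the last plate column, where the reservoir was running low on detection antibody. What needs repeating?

Repeat samples 17–24 on a fresh plate. My best bet is that the last column got too little detection antibody. Poor tissue is the other possibility, and because all eight softer fish share that column, this run can't separate the two.

Use fresh aliquots of the same extracts, in duplicate and scattered across the plate, with a full standard curve and three or four post-spawners that read normally as a bridge. Make 15 to 20% extra detection antibody and check that every tip fills evenly. If there's room, run the eight at a second dilution and spike two with a known amount of growth hormone.

If they come up and the bridging samples match their earlier values, use the new results. The rest of the original plate can stand, provided its standards and controls passed and weren't in that column.

If they stay low, poor spike recovery or disagreement between dilution-corrected values suggests interference or protease activity in the extract. Dilute further, or extract any remaining tissue on ice with protease inhibitors. Good recovery means the extracts probably do contain little hormone. In that case, check total protein and the time from death to freezing before calling it biology, since softer fish may have deteriorated before sampling. A growth hormone western blot can help reveal degradation. Check the dissection notes for torn glands too, since growth hormone is concentrated in the proximal pars distalis and losing part of it could lower the hormone more than total protein.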